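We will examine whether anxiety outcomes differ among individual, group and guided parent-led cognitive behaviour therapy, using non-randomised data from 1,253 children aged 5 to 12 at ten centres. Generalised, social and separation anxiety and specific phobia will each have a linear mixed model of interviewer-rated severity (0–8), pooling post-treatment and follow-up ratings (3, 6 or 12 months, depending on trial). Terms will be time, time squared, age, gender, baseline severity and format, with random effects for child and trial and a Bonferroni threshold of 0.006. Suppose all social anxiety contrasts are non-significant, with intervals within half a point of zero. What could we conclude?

My first thought is that the intervals tell me more than the non-significance does. A threshold of 0.006 makes differences easy to miss, but intervals within half a point of zero put a useful bound on them, given a scale running from 0 to 8.

I do wonder whether pooling visits could hide something. With no format-by-time term, the model estimates one difference across the whole period, so a format that works faster could have its early advantage diluted. How much could that conceal? If post-treatment ratings carry roughly half the weight, a one-point advantage that later vanished would still give a pooled difference near half a point, and its interval would extend beyond the stated range. Hiding a large effect would take a reversal, or an effect confined to a sparsely sampled visit. Since gains from these therapies generally persist and the formats share their core methods, I think a substantial reversal is unlikely. A modest difference in speed remains possible, but would not invalidate the average.

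I also consider who received each format. Allocation was not random, and format is probably tied partly to trial and centre. Adjusting for baseline severity handles the most obvious imbalance, while the trial effect allows for variation between studies, although neither removes selection by comorbidity or family circumstances. To conceal a one-point benefit, that bias would need to oppose it by at least half a point after adjustment. Nothing given suggests this, though it limits causal wording.

I would conclude that children with social anxiety had similar adjusted severity after individual, group and guided parent-led therapy, averaged over post-treatment and follow-up, with differences greater than about half a point unsupported at the intervals' confidence level. That is informative observational evidence of comparable outcomes, without implying identical results at every visit or for the other diagnoses.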